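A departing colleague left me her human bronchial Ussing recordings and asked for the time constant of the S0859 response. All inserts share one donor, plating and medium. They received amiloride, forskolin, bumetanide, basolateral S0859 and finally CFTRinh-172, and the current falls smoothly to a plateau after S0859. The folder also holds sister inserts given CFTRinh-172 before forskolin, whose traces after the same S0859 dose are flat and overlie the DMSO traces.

Before fitting, I should ask whether anything opposes the early decline. S0859 can produce a short-lived rise in human bronchial cultures, thought on limited pharmacological evidence to pass through calcium-activated chloride channels. Where it occurs, it makes inhibition look delayed and distorts the time constant. It also survives CFTR block, so it would stand out in inserts given CFTRinh-172 beforehand.

Her sister inserts are exactly that condition, with the same cells, medium and dose, and S0859 looks just like DMSO in them. These cultures have no transient to correct, so I can use the standard fit. Adding CaCCinh-A01 would only risk inhibiting CFTR, subtracting a flat trace would add noise, and dropping a long early window would waste the most informative points.

1. I will confirm that each trace had settled after bumetanide, and take that level as the starting current.

2. I will set time zero at S0859 addition and keep everything from the end of bath mixing until just before CFTRinh-172.

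3. For each insert, I will fit I(t) = I∞ + A·exp(−t/τ) by least squares. Here I∞ is the plateau after S0859, A is the amplitude of the fall, and τ is the number she wants.

4. I will look for structure in the residuals and refit from a slightly later point to make sure τ is stable.

5. I will use the final CFTRinh-172 level as zero CFTR current, and express the S0859 drop as a fraction of the CFTR current present before bumetanide.

6. I will summarize τ across inserts, noting that they represent one donor.

In the write-up I will call τ apparent, because drug access through the support contributes to it. I will not describe the residual current as independent of bicarbonate, which carbonic anhydrase can still generate inside the cells.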